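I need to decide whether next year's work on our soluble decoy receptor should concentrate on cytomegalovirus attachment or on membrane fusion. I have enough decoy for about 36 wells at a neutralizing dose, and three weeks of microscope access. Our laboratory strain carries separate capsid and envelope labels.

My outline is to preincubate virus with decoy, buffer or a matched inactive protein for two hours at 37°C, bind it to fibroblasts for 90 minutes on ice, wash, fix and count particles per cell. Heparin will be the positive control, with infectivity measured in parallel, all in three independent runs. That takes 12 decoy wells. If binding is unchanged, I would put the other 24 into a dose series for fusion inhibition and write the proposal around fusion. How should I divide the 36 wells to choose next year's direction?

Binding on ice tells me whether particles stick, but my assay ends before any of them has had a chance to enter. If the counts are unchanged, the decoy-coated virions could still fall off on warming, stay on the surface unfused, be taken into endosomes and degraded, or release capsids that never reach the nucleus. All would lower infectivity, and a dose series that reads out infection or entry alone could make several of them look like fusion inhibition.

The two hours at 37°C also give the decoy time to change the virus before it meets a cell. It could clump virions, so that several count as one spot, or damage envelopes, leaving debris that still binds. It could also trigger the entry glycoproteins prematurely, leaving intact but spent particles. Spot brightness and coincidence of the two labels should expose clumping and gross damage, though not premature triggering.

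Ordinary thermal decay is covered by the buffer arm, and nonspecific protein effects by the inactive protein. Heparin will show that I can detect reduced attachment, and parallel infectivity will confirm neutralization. But does binding on ice measure all of attachment? Cytomegalovirus first tethers to heparan sulfate, and heparin validates only that step. Firmer binding to protein receptors may develop poorly in the cold, yet that is where a decoy is most likely to act. I could therefore see unchanged counts on ice while cells at 37°C retain far fewer particles.

I will keep 12 wells for the cold assay and infectivity, and use 12 for treated virus added directly at 37°C, with the same controls in three runs. After 20 minutes I will replace the inoculum with medium containing the same treatment, then fix 100 minutes later. All capsids per cell, surface and internal, will measure attachment, and the fraction lacking envelope signal will measure penetration. The last 12 wells will repeat this with earlier fixation, to check whether missing particles were degraded.

Fewer particles from the outset would favor attachment, while normal numbers that stay enveloped would favor fusion or its triggering, premature or blocked. If both measures fall, their relative sizes will set next year's emphasis.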